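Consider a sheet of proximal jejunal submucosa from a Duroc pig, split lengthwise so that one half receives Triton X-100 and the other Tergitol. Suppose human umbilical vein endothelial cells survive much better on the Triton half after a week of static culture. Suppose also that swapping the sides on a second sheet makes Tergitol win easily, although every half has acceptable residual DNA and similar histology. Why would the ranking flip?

The halves probably represent different regions. Smooth and wrinkled submucosa lie side by side, and the survival advantage on smooth tissue can outweigh the detergent difference without showing in DNA tests, histology or collagen imaging. Its cause is unknown, with easier cell migration on flat surfaces and residues in wrinkles both only possibilities. When detergent coincides with region, additional animals merely repeat the bias. The experiment should therefore be redone: separate the regions at their visible boundary, randomize both detergents within each animal and region, and compare day-7 viability region by region.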